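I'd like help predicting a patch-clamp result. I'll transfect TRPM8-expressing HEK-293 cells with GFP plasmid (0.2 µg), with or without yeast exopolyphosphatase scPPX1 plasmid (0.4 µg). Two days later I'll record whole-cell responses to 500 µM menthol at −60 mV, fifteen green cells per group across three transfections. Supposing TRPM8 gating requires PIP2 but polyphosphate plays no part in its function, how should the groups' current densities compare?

I first wonder whether two days of phosphatase expression could drain PIP2. The membrane pool turns over in roughly minutes, so an off-target activity would have to remove a substantial fraction every few minutes to compete with resynthesis. Even at a rough micromolar enzyme concentration, that requires real activity against the lipid. But scPPX1 cleaves terminal phosphoanhydride bonds from polyphosphate chains held in a narrow channel, whereas PIP2 carries phosphate monoesters on a bulky, membrane-anchored ring. I see no plausible route to that rate.

Could it starve PIP2 synthesis indirectly? ATP is a very poor substrate and is present at millimolar levels, with rapid replacement. Mammalian polyphosphate amounts to roughly tens of micromolar in phosphate units, so digesting it barely changes a phosphate pool of around a millimolar. Calcium entry during the menthol response can deplete PIP2 over seconds to minutes, but that applies to both groups, and measuring the peak limits its influence.

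The other difference is 0.6 versus 0.2 µg of DNA. TRPM8 is already expressed in these cells, so it is not competing for plasmid uptake. Extra expression burden might shift channel numbers modestly, but halving them seems unlikely at these ordinary doses. Empty vector would even out the DNA load.

Under your supposition, I expect similar current densities in the two groups, with robust inward menthol currents at −60 mV and a ratio near one within cell-to-cell scatter. The channel's need for PIP2 gives scPPX1 no reason to suppress it.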